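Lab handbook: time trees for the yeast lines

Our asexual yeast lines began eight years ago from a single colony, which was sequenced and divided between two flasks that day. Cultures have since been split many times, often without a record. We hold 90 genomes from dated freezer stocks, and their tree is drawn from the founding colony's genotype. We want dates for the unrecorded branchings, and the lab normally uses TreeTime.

A hasty time tree can give branches durations that contradict their substitution counts if an unknown root is chosen by root-to-tip regression, which disregards shared ancestry. Here the sequenced founder is the root, so that problem does not arise. Given the true root, TreeTime passes diagnostics about as often as BactDating, treedater or LSD. Use it as usual.

1. Plot distance from the founder against freezing date. This shows whether enough change has accumulated, although a tight line does not establish a strict clock.

2. Run `treetime --tree tree.nwk --aln aln.fasta --dates dates.csv --keep-root`, including the founder's date. The last option preserves the root we already know.

3. Simulate substitutions on the result, using DiagnoDating's predictive check, to see whether the clock reproduces our data. Compare the mean, variance and maximum of branch lengths and the proportion of length on internal branches. Adjust for false discovery rate, since these are four tests.

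4. Multiply the fitted durations by the rate and give that tree a short BactDating run under a continuous strict clock, holding the root, clock rate and coalescent rate fixed. This approximates a posterior, which is needed because a single best tree gives underdispersed residuals.

5. On each sampled tree, take every branch's observed count l and draw u uniformly from F(l−1) to F(l), with F the Poisson cumulative distribution of mean rate × duration. Under the model, qnorm(u) follows N(0,1), so apply the Anderson-Darling test and record the median p-value.

6. If a check fails, examine the most extreme branches. With the root settled, likelier causes include a line whose mutation rate changed, recombination, population structure or too little signal.

7. File the dates with their uncertainty and compare them with any surviving notebook entries, because passing the checks does not guarantee accuracy.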